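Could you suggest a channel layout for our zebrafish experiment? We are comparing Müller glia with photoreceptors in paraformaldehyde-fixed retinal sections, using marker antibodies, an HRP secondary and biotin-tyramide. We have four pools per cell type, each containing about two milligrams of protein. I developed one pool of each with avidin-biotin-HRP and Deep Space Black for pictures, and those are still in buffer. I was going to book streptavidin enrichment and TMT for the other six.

Book eight randomized channels, plus controls. The stained pools should still enrich, probably because hot detergent strips off avidin, so omitting them wastes precision. Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, heat at 99 °C for an hour, and capture at 2% SDS.

Evidence for this is slim and does not cover fish, so verify that the stained pools cluster with their cell type and have comparable raw totals. Adjust for staining or remove them only if they deviate consistently beyond the scatter among unstained pools.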